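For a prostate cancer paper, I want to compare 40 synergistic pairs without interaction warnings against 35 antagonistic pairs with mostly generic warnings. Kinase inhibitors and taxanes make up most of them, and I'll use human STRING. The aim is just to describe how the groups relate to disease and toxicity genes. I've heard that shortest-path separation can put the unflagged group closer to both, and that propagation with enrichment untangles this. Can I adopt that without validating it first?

Yes. For describing these groups, with these drugs on this network, it is the right default. Separation does place the synergistic unflagged pairs nearer both kinds of genes in most cancers. Enrichment mostly ranks them higher on disease sets while ranking the antagonistic flagged pairs higher on general toxicity and liver injury. It leaves cardiotoxicity and neurotoxicity higher in the unflagged group, so show those sets individually.

Filter STRING to scores over 400, and use both drugs' targets as seeds for a random walk with a restart probability of 0.5. Order the other genes by probability and take those above the elbow, where the curve departs most from the line connecting its ends. Feed that ranking into positive-tailed enrichment, with distinct disease and toxicity sets of 5–500 genes. Then test the normalized scores for a group difference either way.

A safety screen would need prior testing against separation on matched, held-out pairs, as the gap might owe more to synergy or drug class than to harm. Your paper asks only how the groups differ, so go ahead with enrichment.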